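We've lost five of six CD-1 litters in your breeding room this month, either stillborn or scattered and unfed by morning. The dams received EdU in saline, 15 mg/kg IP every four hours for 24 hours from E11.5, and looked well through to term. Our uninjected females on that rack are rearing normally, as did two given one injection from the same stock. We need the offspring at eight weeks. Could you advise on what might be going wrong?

The likeliest cause is the injection schedule. Dosing every four hours from E11.5 can lose nearly all pups to stillbirth or abandonment, even though it's better tolerated a day earlier. Your schedule delivers 90 to 105 mg/kg in a day, and incorporated EdU damages DNA and kills dividing cells. Dams can look well while carrying pups that can't breathe or suckle, which they then abandon. Stress from repeated handling may also contribute. Your controls argue against the room or a contaminated stock.

I'd switch to four injections of 15 mg/kg, six hours apart: noon on E11.5, 18:00, midnight and 06:00. CD-1 pups can survive this, and it labels several times as many neurons as one pulse, though it may miss some. Smaller doses every four hours may not help, since the handling stays the same. Pilot it in two dams, include two given saline on the old schedule to test handling, and confirm survival to weaning before scaling up. Check coverage against a single-injection pup at birth.

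If losses stay heavy, give fewer injections, down to one of 15 to 25 mg/kg, using separate litters for different time points. You could also pilot BrdU at about 20 mg/kg per injection, since it is generally better tolerated, though not harmless.

Please chill any fresh carcasses and ask the vet to check for small body or brain size, cleft palate and uninflated lungs. If any treated dams are still due, swap some newborns with an untreated litter. Treated pups failing with a good mother, while healthy pups thrive with the treated dam, places the problem in the pups, and fostering won't solve it.

Have the vet review the losses and revised dosing with you, and treat the surviving litter's data cautiously, as its development may also be affected.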